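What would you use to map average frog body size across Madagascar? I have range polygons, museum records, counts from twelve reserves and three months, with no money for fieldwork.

I would stack the range polygons on a grid and average the body sizes of the species in each cell, giving each equal weight. This maps the size of the average species. Twelve reserves are too few to model abundance across the island, and rough abundance weights can add more error than they remove.

1. Spend the first month reconciling names and compiling snout to vent lengths from AmphiBIO, Glaw and Vences's field guide and species descriptions. Use one measure throughout, such as maximum male length, because females are usually larger.

2. Clean the museum records and use them to check the polygons and elevation limits. Watch for old identifications, as many Malagasy species have since been split.

3. Trim each range to suitable elevation and habitat using free SRTM and land cover layers.

4. Stack the ranges on a 25 km equal-area grid with terra in R. Map geometric mean length alongside richness, flag cells with fewer than five species, and check that the pattern holds at 50 km.

5. Compare the map with reserve means calculated both per species and per individual. The first tests your map, while the second shows whether it also describes the typical frog encountered. Equal weights add little bias if abundance is unrelated to size. That may not hold for your frogs, so plot log count against log length within each reserve.

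Distribution models are worthwhile where polygons are crude and a species has roughly 20 or more distinct localities. For species with a few records and no polygon, simply add them to the cells where they were collected.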